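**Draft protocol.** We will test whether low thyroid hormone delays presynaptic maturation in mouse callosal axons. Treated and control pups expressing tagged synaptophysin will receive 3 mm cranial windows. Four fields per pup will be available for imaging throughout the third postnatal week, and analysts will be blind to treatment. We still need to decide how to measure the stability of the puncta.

**Comments.** Measuring stability requires a rule for saying that something has changed. If any disagreement between two observations qualifies, unrelated disturbances get counted, and a group with more of them looks biologically different. Viral RNA from artificial bloodmeals illustrates this: some batches carry extra base changes, probably from oxidation, and so appear more diverse than they are.

Here the disturbance is relocation, which makes one persisting punctum look like an elimination and a formation. Should treated pups retain youthful mobility, you could wrongly conclude that they replace more synapses.

Developing puncta move, split and merge within minutes. Matching them across days overestimates turnover, probably most in younger animals, and selecting large puncta doesn't solve this because they also move. I would complete the protocol as follows.

1. Count the same volumes daily with fixed settings, and report net density change, accounting for fields that share a pup.
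2. At each age, record both groups every 30 seconds for up to 30 minutes, and track individuals only in these movies.
3. Initially count steps faster than 0.1 µm/s as movement, checking that this exceeds stationary jitter.
4. Report the fraction moving within a fixed window, with separate rates for splitting and merging.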